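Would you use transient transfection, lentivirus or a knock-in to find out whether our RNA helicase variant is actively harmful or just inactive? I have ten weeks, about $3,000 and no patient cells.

I'd use doxycycline-inducible lentivirus in a line that expresses the helicase. Transient overexpression can make even wild-type helicases toxic, and validating knock-in clones could consume all ten weeks.

1. In weeks 1 to 3, build tagged, siRNA-resistant wild type, your variant and an ATPase-dead control, alongside empty vector.
2. In weeks 4 and 5, transduce at an MOI of about 0.3, select pools and titrate doxycycline (try 10 to 1,000 ng/mL) to near-endogenous expression.
3. In weeks 6 to 9, run three independent experiments with and without endogenous knockdown, measuring growth and one RNA process the helicase controls. That leaves a spare week.

An inactive variant fails to rescue knockdown but leaves otherwise normal cells alone. A harmful one makes cells worse than empty vector with the endogenous protein present. If extra wild type relieves that harm, it suggests a dominant negative, while persistent harm suggests toxic gain of function. ATPase-dead helicases can themselves be dominant negative, so use knockdown alone as your loss-of-function benchmark.

If wild type and variant stay equally toxic after titration and endogenous knockdown, an abundant paralog might be pushing total activity too high and hiding a difference. To check, compare both with empty vector, with and without paralog siRNA, and see whether only the variant stays toxic.

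Allow roughly $1,000 for constructs, $700 for virus and siRNA, and $1,300 for antibodies and assays. Use tetracycline-free serum so leaky expression doesn't select against the variant.

If you lack lentiviral approval, inducible piggyBac does the same job. A heterozygous knock-in compared with a heterozygous null is the best follow-up.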